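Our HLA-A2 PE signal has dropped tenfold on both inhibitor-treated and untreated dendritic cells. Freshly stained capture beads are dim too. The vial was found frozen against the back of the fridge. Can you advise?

Freezing has almost certainly damaged the PE conjugate, so replace the vial. PE is a large protein that tolerates freezing poorly, and dim capture beads put the problem in the reagent or detection rather than your cells or inhibitor.

To confirm, run the cytometer's QC beads and stain capture beads with another PE antibody at your usual settings. If both look normal, it's the vial. If they're dim too, check the PE voltage, filter and laser with the facility before ordering.

Don't try to rescue it with more antibody or a higher voltage, because damaged conjugate can still occupy HLA-A2 while giving little light. Order the same clone and titrate it over four or five twofold dilutions on A2-positive cells, with an A2-negative control. Make fresh compensation controls too. If you have cells waiting, borrow that clone in another colour, or use W6/32 if total class I would answer the question.

Repeat any comparisons stained since the signal fell, as the reduced range could hide an inhibitor effect. Your old bead files should show when that happened.

Keep the replacement at 2 to 8°C in a dark box away from the back wall, with a min/max thermometer beside it. Check its old neighbours on beads as well, especially PE, APC and tandem conjugates.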